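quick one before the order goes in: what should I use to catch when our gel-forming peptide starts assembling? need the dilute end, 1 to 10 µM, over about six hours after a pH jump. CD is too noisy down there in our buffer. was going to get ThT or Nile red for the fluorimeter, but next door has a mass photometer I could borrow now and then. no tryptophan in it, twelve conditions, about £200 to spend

I'd buy ThT and use it on samples taken from dye-free reactions, with the mass photometer as a cross-check. At 1 to 10 µM peptide, normal dye concentrations rival the peptide's and could shift the onset you want to measure.

First check that preassembled peptide lights up at your dilutions and final pH, using about 5 µM ThT, excitation at 440 nm and emission at 485 nm. Then sample at roughly 0, 5, 15 and 30 minutes and hourly, with matched blanks. Run 1 µM ThT continuously alongside at both ends of your peptide range. If the onset agrees, you can read all twelve conditions that way.

Nile red is better if you expect micelles or hydrophobic clusters with little beta sheet, though it sticks to plastic and needs the same check. Small bottles of both should fit your budget, with the remainder going on low-binding tubes.

Borrow the photometer for two or three key conditions. It can catch assemblies before ThT responds, but only above roughly 40 kDa, and the higher concentrations may need a dilution that breaks them up. Also try right-angle scattering in the fluorimeter, with both wavelengths at 400 nm and filtered buffer. It's free, though it may miss the 1 µM samples.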